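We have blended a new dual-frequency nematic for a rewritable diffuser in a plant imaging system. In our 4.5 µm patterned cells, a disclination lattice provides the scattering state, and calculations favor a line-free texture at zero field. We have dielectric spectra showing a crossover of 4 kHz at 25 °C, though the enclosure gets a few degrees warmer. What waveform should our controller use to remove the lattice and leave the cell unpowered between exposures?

The usual choice is a strong low-frequency pulse, but aligning the bulk vertically need not destroy the lattice's structure. Parts can come back when power is removed, just when you want to take an image. A larger pulse does not reliably prevent that.

Program a descending frequency ramp ahead of the hold. Near crossover the director fluctuates vigorously, and this destabilizes the lines. Measure the crossover in the warm enclosure, since it will be higher there, and make the ramp span the whole expected range. If it stays reasonably near 4 kHz, try 12 kHz to 2 kHz at a constant 8 Vrms over tens of seconds. Remain at 2 kHz until the cell is mostly vertical and the lines are gone, then power down. If lines persist, lengthen the ramp or raise the voltage sparingly to limit heating.

These are starting values, because the evidence is qualitative and does not cover your blend. Cycle a cell repeatedly under a microscope, checking for lattice patches after each unpowered relaxation, both with and without polarizers.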